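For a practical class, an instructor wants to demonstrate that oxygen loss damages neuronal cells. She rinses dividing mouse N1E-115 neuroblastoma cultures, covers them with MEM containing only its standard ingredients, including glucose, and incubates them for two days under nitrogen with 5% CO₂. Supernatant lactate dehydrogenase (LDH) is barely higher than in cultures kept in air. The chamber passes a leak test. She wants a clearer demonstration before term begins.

**1. How does oxygen loss produce an LDH signal?**

When ATP use outruns glycolysis for long enough, membranes fail and LDH leaks out. Serum stimulates translation, a major ATP expense. Her medium lacked serum, so the cells probably economised and stayed intact. Simply waiting another day may achieve little.

**2. What should she change?**

She should retain 10% serum before and during exposure. Complete medium should spend about 15 hours under 95% N₂/5% CO₂ and go onto the cells immediately before hypoxia. Students can correct for serum LDH using percent release = 100 × (sample − blank)/(maximum − blank), with cell-free medium as the blank and a Triton maximum per condition. Wells given 5 µg/mL cycloheximide should be spared, illustrating the cost of translation.

**3. Is success guaranteed?**

No. Support comes from one human line, and outcomes differ among laboratories. Serum reduction even increases hypoxic killing in some non-neuronal tumour lines. She should rehearse with and without serum, in air and hypoxia, for 24, 48 and 72 hours, then choose conditions producing obvious but incomplete damage.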